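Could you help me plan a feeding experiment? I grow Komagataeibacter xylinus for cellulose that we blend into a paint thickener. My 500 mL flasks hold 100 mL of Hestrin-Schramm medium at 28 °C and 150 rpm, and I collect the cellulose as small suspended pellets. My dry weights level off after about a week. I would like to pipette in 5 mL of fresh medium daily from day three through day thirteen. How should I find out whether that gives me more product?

Go ahead with your additions and compare fed and unfed flasks by dry weight. Feeding from above needs special handling in still cultures meant to yield one thick slab. There, fresh liquid can cover the floating mat and lead to detached layers unless the mat is anchored in mesh. Your shaken cultures make suspended pellets, so there is no surface mat to sink and no reason to install a support.

Start perhaps four flasks per treatment from one well-mixed inoculum, and assign their shaker positions at random. Give the fed group its 5 mL aseptically on schedule, then harvest everything on day fourteen.

Filter the entire contents of each flask. Remove the cells with your usual hot dilute alkali wash, rinse until neutral, and dry to constant mass. Report the difference in mean cellulose per flask, with a confidence interval.

Because the fed flasks will have received 155 mL altogether, also calculate grams per litre of medium supplied. The first figure tells you whether you get more thickener, and the second tells you how economically you get it.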